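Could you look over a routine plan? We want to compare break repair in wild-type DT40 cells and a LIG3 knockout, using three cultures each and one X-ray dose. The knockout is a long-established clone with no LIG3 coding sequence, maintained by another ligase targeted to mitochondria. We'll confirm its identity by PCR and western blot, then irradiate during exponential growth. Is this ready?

Using a blot to speak for enzyme function makes me pause, since a reassuring signal can conceal a loss. Thawed protein, for instance, can give a flat scattering trace when nearly all of it has aggregated. Just after induced LIG3 deletion, a band can outlast ligation activity and make people wait too long, though results differ among labs and anyone timing a depletion should check.

That trap needs a declining pool of enzyme whose loss you are trying to date. Your clone cannot make LIG3, and its original supply was diluted away many generations ago. There is no window to miss, so run it as written.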